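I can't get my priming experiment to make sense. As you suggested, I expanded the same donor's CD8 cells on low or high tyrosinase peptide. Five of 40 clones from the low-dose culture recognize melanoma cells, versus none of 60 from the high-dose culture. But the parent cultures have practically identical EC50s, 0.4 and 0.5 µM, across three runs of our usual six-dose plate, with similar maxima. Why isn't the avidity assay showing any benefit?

Most likely the benefit is real but confined to a minority that a bulk EC50 barely registers. If one responding cell in eight has high avidity and the rest sit at 0.5 µM, an ordinary dose response gives a combined EC50 of about 0.4 µM. Those cells would form a small shoulder at low concentrations, which six doses or a single fitted sigmoid could easily miss.

The quickest test is to titrate the five melanoma-reactive clones beside five nonreactive clones from each culture. Use tenfold steps from 10 µM to 1 pM in triplicate, with an unpulsed control, 10 to 14 days after restimulation. Pulse and wash the targets so that the T cells don't present peptide to each other. I'd expect the five to need at least tenfold less peptide. If so, compare the parent cultures over the same range by ELISpot or intracellular IFN-γ staining, recording the lowest concentration that still gives at least twice background. A larger response or cleaner background also lowers that endpoint, so check that backgrounds are similar and express responders at 1 to 10 nM as a fraction of those at 10 µM.

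If many low-dose clones prove highly sensitive but their parent culture has no shoulder, cloning probably favored cells that were rare in the bulk. That same frequency assay will show how rare, and is the fairer comparison of your priming conditions.

If the five titrate like the others, check what they recognize on the tumor, since alloreactivity can look like success. Use HLA-matched melanoma lines with and without tyrosinase, plus an antibody blocking the restricting allele. If recognition is specific, they may simply be healthier or better effectors, so retest all the clones equally rested.

Five of 40 versus none of 60 is encouraging, but the five could be siblings from one lucky precursor. Sequence their TCRs and repeat the priming in several independent wells per dose, ideally with two more donors. If the bulk signal stays too small to measure, use tumor recognition as your endpoint. Sorting CD137-positive cells after overnight culture with melanoma cells should also give you many more useful clones.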